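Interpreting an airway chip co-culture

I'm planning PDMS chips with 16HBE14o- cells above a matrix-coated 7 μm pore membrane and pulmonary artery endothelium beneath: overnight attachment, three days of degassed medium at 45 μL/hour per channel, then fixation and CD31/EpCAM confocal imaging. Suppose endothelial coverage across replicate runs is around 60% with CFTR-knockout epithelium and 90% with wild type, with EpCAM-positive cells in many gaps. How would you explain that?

A 7 μm pore is wide enough for an epithelial cell to squeeze through, and a thin matrix coating is little obstacle over three days. Loss of CFTR can weaken epithelial junctions and polarity, so greater movement into the lower channel is plausible. Your endothelium should not express EpCAM, which makes those cells very likely epithelial.

Bubbles or uneven flow could strip endothelium and leave spaces for epithelial cells to fill. To explain your result, though, they would have to remove an extra 30 percentage points of coverage selectively in knockout chips, run after run. Both groups get the same degassed medium and flow, and 45 μL/hour produces very little shear in typical chip channels. Bubble damage also tends to leave sporadic swathes of bare membrane. It might contribute to the 10% uncovered with wild type, but it is a poor explanation for the difference.

The other concern is seeing the upper epithelium through an endothelial gap in a projected image. Confocal sectioning should readily separate the two faces of the membrane, so use orthogonal views of your stacks to confirm that EpCAM-positive cell bodies lie on the endothelial side.

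With that position confirmed, my explanation would be that CFTR-knockout epithelium disrupts the endothelial layer, most likely by migrating through the pores and displacing endothelial cells. A fixed endpoint cannot show whether the epithelial cells push their way in or first cause retraction through secreted factors and then occupy the gaps. Imaging on days one and two, or using pores too small for cells to cross, would distinguish those routes. Restoring CFTR would tie the behaviour to the gene rather than to that particular edited line.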